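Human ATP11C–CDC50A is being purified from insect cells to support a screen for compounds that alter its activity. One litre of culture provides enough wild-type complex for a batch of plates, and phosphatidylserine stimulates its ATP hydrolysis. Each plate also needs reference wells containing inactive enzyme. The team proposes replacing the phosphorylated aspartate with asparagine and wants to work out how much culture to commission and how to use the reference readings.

Every hydrolysis reading depends on how much complex the cells made, how active it is and which other ATPases came through purification. For a fixed preparation procedure, write the rate per volume of eluate as A = sY + b. Here Y is yield per litre, s is proportional to the complex's specific activity and b is background.

1. An informative reference sets s to zero and leaves Y unchanged. Replacing the aspartate may reduce both. In yeast Drs2p–Cdc50p, D560N makes both subunits scarce, whereas the inactive E342Q complex purifies normally. Therefore, also build the corresponding glutamate-to-glutamine change in ATP11C's actuator-domain dephosphorylation motif, and make it the first choice. It should still be phosphorylated, so retain the aspartate mutant for work requiring no phosphoenzyme.

2. Y must be measured, because the evidence is qualitative and concerns one complex in yeast. ATP11C in insect cells may tolerate either change. Grow all three constructs together on a small scale, and blot equal total membrane protein for ATP11C and CDC50A. Purification cannot restore subunits that are already missing here.

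3. Since Y is defined per litre, gel loading must preserve that basis. Run pilot eluates representing identical culture volumes against a wild-type dilution series. Equal enzyme loads would erase the difference being measured.

4. Set r = Y(mutant)/Y(wild type). Obtaining equal amounts requires V(mutant) = V(wild type)/r. If r were 0.1, one litre would become ten. Change mutants when the volume is impractical.

5. Concentration is no remedy for small r, because it can multiply b by roughly 1/r. Leaving the sample dilute is also ambiguous, since contaminants attached to the complex disappear with it. Compare backgrounds per volume of equivalently prepared eluate.

6. Lipid-independent background cancels on subtraction, so define each preparation's activity as its rate with phosphatidylserine minus its rate without.

Accept a reference with normal amounts of both subunits, comparable background and no stimulation. Confirm separately that it fails to restore function in deletion cells that wild type rescues.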